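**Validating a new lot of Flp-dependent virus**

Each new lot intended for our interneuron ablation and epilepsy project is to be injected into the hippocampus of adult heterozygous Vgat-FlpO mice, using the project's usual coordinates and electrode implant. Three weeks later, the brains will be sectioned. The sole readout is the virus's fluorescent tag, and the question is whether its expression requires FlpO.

Operated carriers from some stock of this line seize without ablation, which matters whenever epilepsy is to be attributed to cell loss. This procedure scores only fluorescence. Background seizures do not affect whether expression needs FlpO, so the standard noncarrier control applies.

1. Genotype the litter and select carriers and noncarriers. The presence of FlpO is the variable under test.
2. Give both groups the same lot, dose and volume at the same coordinates. Leaky expression depends on dose, so unequal injections would spoil the comparison.
3. Perfuse both groups at three weeks, so that expression has equal time to develop. No baseline EEG is needed, because you are making no claim about seizures.
4. Locate the needle track in every brain. A missed injection could otherwise pass for an absence of leak.
5. Image matched sections with identical settings and count labeled cells blind to genotype. This keeps exposure and expectation from creating a difference.
6. Accept the lot as FlpO-dependent if carriers show clear labeling and noncarriers show essentially none.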